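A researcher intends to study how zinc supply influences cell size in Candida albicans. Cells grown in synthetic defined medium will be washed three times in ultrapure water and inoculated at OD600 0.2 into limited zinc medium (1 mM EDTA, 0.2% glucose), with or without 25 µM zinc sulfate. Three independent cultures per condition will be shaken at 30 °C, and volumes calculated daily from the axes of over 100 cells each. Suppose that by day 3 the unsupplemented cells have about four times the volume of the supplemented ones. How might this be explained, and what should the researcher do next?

Zinc limitation most likely causes the enlargement, probably by slowing division more than growth. A fourfold volume corresponds to cells about 1.6 times as wide.

Could EDTA or low glucose be responsible instead? Both cultures contain them equally, and 25 µM zinc occupies only about 2.5% of the EDTA, leaving chelation of other metals largely unchanged. The difference therefore follows zinc supply.

Next, the researcher should add zinc back to enlarged cells and follow budding and viability, to see whether they resume producing normal-sized daughters. A zinc titration would establish the threshold, and repeating the comparison in chelator-free, zinc-depleted medium with normal glucose would show how widely the response applies.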